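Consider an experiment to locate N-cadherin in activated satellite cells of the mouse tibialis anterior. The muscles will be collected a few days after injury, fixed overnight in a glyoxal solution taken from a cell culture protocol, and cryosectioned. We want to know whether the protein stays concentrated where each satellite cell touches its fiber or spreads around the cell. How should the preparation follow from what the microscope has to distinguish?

A contact is visible when its fluorescence exceeds the local background by more than that background fluctuates. One way to express this is signal-to-noise = (mean contact intensity − mean nearby background) / standard deviation of that background.

The numerator reflects both how much protein is present and how well it stains after preparation. A dim contact can therefore mean either little N-cadherin or an unsuitable fixative. Multiplying the image brightness cannot separate these, because it scales the numerator and denominator together.

Fixative composition is known to move this ratio. In mouse heart fixed overnight, supplementing 3% glyoxal with 0.8% acetic acid depresses it severalfold for at least one N-cadherin antibody. Cell culture recipes often include that acid. If a similar loss occurred here, weak staining around the cell would disappear before the brightest contact did, and a spread distribution could look concentrated.

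The effect has not been established in skeletal muscle, so we need to measure it. Nor can another protein stand in for ours, since myosin in heart gives up only about a fifth of its signal-to-noise. The test must hold the sample and target constant while changing the fixative.

1. Cut matched pieces from one injured muscle, so that they should contain similar amounts of protein.
2. Fix one in 7.5 mL of 40% glyoxal diluted with 92.5 mL of PBS, containing no acid or ethanol.
3. Fix the other in the intended acid recipe, reproducing any pH adjustment. Give both the planned overnight period.
4. Section and stain them together for N-cadherin and a satellite cell marker.
5. Using identical acquisition settings, compare the staining pattern and calculate the ratio at several contacts in each piece.

A clear win for acid, confirmed in additional muscles, justifies using it. With any other outcome, map the satellite cells in plain 3% glyoxal.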